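Reagents used to open or loosen a sample can carry off part of it, and the loss then passes for biology.

In cultured Toxoplasma cysts, detergent admits the staining antibodies. Left in every buffer, it can also extract a membrane protein from the edge of older cysts, which makes the protein seem to move inward with age.

In serum-free heart explant cultures, a protease lifts each crop of cells. It probably removes the dish's adhesive coating as well, so later crops can fail while the tissue is still productive. Both procedures invite us to blame the specimen for something they took away.

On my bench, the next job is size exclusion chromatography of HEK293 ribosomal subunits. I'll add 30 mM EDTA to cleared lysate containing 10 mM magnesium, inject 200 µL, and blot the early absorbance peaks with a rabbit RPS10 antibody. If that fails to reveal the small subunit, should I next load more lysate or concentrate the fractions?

Neither would address the likely loss. EDTA is my detergent or protease: I want it to split ribosomes, but it also loosens their RNA and sheds proteins. I would be declaring the subunit missing when only its label had gone.

At this dose RPS10 appears to detach essentially completely, although the evidence comes from one human line. It should elute late, outside the fractions I meant to blot. RPLP0 partly leaves the large subunit, so that marker needs checking too.

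Unlike a dish, the particle needn't be recoated, since its RNA identifies it. I'll repeat with an untreated partner sample, collect through the late fractions, and find 18S and 28S in each run. Then I'll blot the whole elution beside input. Intact rRNA with late, full-length RPS10 would point to release, and I'll adopt another marker only after seeing it co-elute with 18S.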